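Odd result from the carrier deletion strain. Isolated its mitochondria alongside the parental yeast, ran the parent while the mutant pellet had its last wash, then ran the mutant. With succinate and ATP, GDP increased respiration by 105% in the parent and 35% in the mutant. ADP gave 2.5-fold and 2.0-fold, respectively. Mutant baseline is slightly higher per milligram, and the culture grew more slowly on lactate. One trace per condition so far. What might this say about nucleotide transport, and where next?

It says little about transport yet, because strain is confounded with run order and handling. Fresh wild-type mitochondria can give one large GDP response, then settle within half an hour to about what your mutant gave, while ADP still works. You may have caught only the parent's initial response. Whether age or run order drives the drop is unclear, so check it in your strains.

The next possibility is that the mutant mitochondria are leakier or have less respiratory capacity, which would fit the higher baseline, lower ADP ratio and slow lactate growth. That may be only part of it, since GDP gave 70% of the ADP increment in the parent and 35% in the mutant. A real role for the carrier comes third for now, and could be indirect, through altered matrix nucleotides. GDP need not enter the matrix at all, since nucleoside diphosphate kinase outside it converts GDP and ATP into GTP and ADP, which drives respiration.

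I would first run each strain immediately after resuspension and again at 20, 40 and 60 minutes. If the parent settles near the mutant, the drop could explain your result. Then compare the strains in at least three independent paired preparations, finishing the washes together. Report each strain's first GDP trace separately, since averaging it in would inflate the response, and repeat until two consecutive responses agree. Only then compare them, using two chambers simultaneously or alternating in one, and confirm at the end that both plateaus held. Keep ATP, phosphate and magnesium identical, and finish each trace with titrated FCCP. Compare absolute rates and the GDP increment as a fraction of the span between baseline and uncoupled respiration. A low FCCP rate would point to a respiratory defect, so check petite frequency and try NADH to see whether the problem is specific to succinate.

If the difference survives, restore the gene on a centromeric plasmid and titrate GDP in all three strains, ideally confirming depolarization with safranin. Rescue would tie the effect to the carrier, but a transport claim needs labelled nucleotide uptake into mitochondria or, better, liposomes containing the purified protein. If the difference disappears, the lactate phenotype is still worth pursuing with growth curves and complementation.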